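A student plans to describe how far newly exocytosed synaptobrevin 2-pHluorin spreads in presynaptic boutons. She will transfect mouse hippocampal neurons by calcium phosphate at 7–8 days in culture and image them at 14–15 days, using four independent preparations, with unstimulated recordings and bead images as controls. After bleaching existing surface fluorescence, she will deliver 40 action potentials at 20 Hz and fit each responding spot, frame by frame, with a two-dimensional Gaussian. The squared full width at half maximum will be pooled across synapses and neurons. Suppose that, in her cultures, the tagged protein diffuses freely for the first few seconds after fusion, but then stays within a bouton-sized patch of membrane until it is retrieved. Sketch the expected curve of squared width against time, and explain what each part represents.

The signal begins when vesicles fuse and their pHluorin meets neutral medium. Older surface protein has been bleached and unfused vesicles remain dark, so the spot mainly represents newly released molecules. Its starting width includes optical blur and the spacing of release sites. Because the train lasts 2 s, fresh protein keeps arriving centrally while earlier arrivals spread, which can blunt the initial rise. This affects only the opening frames, and the slope can be taken after the train ends.

The molecules then move through the membrane. Free diffusion increases the variance along each axis by 2Dt, where D is the diffusion coefficient. Squared full width at half maximum is 8 ln 2 times that variance, so it rises at about 11D. Membrane curvature makes this an apparent coefficient. Escape along the axon could prolong the rise, but the stated confinement excludes it.

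Finally, the protein is retrieved and goes dark as vesicles reacidify. This might seem to shrink the spot, but a Gaussian fit separates amplitude from width, and losing the same fraction everywhere changes only amplitude. Appreciable narrowing would require preferential removal at the edges or gathering towards the centre, neither of which is assumed. Freshly retrieved protein remains bright for only seconds and is still within the bouton, so its influence should be small.

The sketch should therefore start above zero, rise approximately linearly for the first few seconds, and bend into a plateau. The starting value represents optical blur plus the release area, the slope represents free diffusion, and the bend marks molecules reaching the boundary. The plateau reflects the patch size combined with the blur measured from beads, and pooling different boutons will round the bend. Brightness decays during the plateau while width stays roughly level, and the curve should end when spots become too faint to fit.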